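A pharmacologist would naturally assume that blocking nuclear import merely redistributes a tagged protein. Yet the inhibitor importazole can also lower its total amount, possibly because expression from the introduced plasmid needs import too. The fading nuclear signal then overstates the transport defect.

A microbiologist may similarly read increased *hutA* expression as iron starvation. In *Vibrio cholerae* lacking efflux pumps and grown in rich medium, however, envelope stress drives this gene up while other iron indicators stay flat. Both perturbations alter the indicator in a way that its usual interpretation overlooks.

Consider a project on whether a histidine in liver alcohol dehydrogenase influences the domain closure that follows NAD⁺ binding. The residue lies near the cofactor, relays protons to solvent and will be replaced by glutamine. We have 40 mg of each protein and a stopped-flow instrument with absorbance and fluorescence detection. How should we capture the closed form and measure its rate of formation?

The indicator here is capture by a ligand, which the substitution may alter just as the drug alters protein abundance or pump loss alters *hutA*. The customary ligand, pyrazole, must deprotonate and form an adduct after binding. A defective relay can make this rate-limiting, and the histidine would receive undue credit for closure.

No ligand concentration overcomes such a first-order delay. Begin with the fast trap trifluoroethanol, using 4–30 mM, about 2 µM sites and 0.05–1 mM NAD⁺, and record tryptophan quenching with excitation at 295 nm. Compare pyrazole and the already ionised caprate in both proteins. Fit the fastest trap's progress curves globally, and accept only a model whose closure constants also suit the others, since closure precedes the binding of all three.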